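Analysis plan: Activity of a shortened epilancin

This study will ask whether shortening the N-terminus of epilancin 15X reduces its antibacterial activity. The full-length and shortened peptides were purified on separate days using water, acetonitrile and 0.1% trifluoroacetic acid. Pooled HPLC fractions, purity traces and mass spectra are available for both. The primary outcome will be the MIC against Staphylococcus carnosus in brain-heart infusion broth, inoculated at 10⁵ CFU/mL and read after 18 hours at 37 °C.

Only peptides exchanged into chloride will enter the primary comparison. Simply drying the fractions leaves bound trifluoroacetate, which can inflate MICs substantially at concentrations harmless to the culture. That loss of potency could be wrongly attributed to the truncation.

Fractions will be diluted with water and lyophilized. Each solid will then undergo three identical cycles of dissolution in 2 mM HCl, freezing in liquid nitrogen, and overnight lyophilization. Each cycle will use two equivalents of acid, for which the volume in mL equals µmol of peptide multiplied by its number of basic groups. Fluorine NMR will verify removal, which a correct intact mass cannot establish.

The final solids will be dissolved in sterile water, quantified, and assayed in replicate twofold series. The parent is expected to give an MIC near 0.16 µM. A single twofold difference will be treated as assay variation, and a much weaker analog will prompt a review of its exchange before any structural interpretation. Because the benefit is unconfirmed for this analog, an unexchanged aliquot will be tested in parallel at equal molarity.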